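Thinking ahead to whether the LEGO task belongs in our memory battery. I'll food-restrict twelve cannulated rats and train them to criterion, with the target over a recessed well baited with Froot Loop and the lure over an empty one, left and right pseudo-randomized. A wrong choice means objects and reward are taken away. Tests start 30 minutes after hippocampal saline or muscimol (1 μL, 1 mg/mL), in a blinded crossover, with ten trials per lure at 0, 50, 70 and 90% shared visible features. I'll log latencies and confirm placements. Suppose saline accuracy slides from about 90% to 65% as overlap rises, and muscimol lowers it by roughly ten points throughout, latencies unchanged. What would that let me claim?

My first thought is that only the target covers food, so a rat could in principle sniff out the answer. But the Froot Loop smells the same at every level of overlap. If odor were guiding most choices, accuracy would stay high even with the hardest lure, whereas it falls to 65%. Even crediting all the above-chance performance there to smell, odor would solve only about 30% of trials, and it could not generate the slope. With the well covered and a wrong choice ending the trial, I expect its real contribution to be much smaller.

Next I wonder whether muscimol simply makes the rats sluggish or less hungry, since a microliter can spread beyond the injection site. Sedation or lost motivation sufficient to cost ten points should usually slow responses too, and latencies are unchanged. That makes a gross performance problem unlikely, although confirmed placements locate the center of the infusion rather than its edges.

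Then I consider the shape of the deficit. If the hippocampus were needed only to separate similar objects, I would expect the 0% lure to be spared and a gap to open as overlap rises. Here the easy lure suffers too. The 50% chance floor could compress the gap at the hard end, so I wouldn't rule out some extra dependence there, but parallel curves give no positive evidence for it.

I would claim that the task is sensitive to target–lure similarity, and that hippocampal muscimol modestly impairs performance of a learned object discrimination across the range tested, without evident slowing. That earns it a place in the battery as a graded discrimination task sensitive to hippocampal inactivation. I would not describe the result as a selective pattern separation deficit, or as showing whether retrieval, perception or attention is the affected process.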